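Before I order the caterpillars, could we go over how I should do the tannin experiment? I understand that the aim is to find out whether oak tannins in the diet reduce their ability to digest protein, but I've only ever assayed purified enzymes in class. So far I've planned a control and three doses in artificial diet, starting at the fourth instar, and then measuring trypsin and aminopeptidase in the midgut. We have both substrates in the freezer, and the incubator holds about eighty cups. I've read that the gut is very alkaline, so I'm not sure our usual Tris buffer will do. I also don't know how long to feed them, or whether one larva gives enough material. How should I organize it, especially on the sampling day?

Your design is sound. I'd use 18 larvae per diet, one per cup, leaving eight cups for practice. One midgut is usually enough for both assays in a plate reader if the larva weighs around 100 mg or more. Otherwise, pool two or three and count each pool as one replicate.

1. Use the spare larvae first to find extract dilutions giving linear rates. Tris is fine for aminopeptidase at pH 8, but use 0.1 M glycine-NaOH or CAPS at about pH 10 for trypsin.
2. Try 0, 0.5, 2 and 5% tannin by dry weight, added as the diet cools. Weigh newly molted fourth instars, assign them randomly, and stagger the start over three days, so you dissect 24 daily, six per diet.
3. Feed for about three days, or less if they would begin molting, when enzyme activity falls. Record food eaten and collect the frass.
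4. On sampling day, have labeled tubes and ice ready. Leave larvae on their food and work in random order, at the same time each day.
5. Weigh each larva, chill for ten minutes and remove the midgut with its contents. Trypsin is mostly in the lumen, while aminopeptidase is mostly bound to the wall.
6. Homogenize in about 300 µL of cold 0.15 M NaCl. Keep some unspun for aminopeptidase, and spin the rest at 10,000 g for ten minutes at 4°C for trypsin. Freeze aliquots at -80°C.
7. Assay another day, in triplicate. If your substrates are BApNA and leucine p-nitroanilide, use about 1 mM and follow 405 nm for ten minutes. Include substrate-only and extract-only blanks, since tannins brown in alkali.

Express activity per gut with larval mass as a covariate, because tannins interfere with protein assays. Do also measure nitrogen in the diet and dried frass if you can, ideally correcting for uric acid. Larvae can compensate by making more protease, so enzyme activity alone won't tell you whether they digest less protein.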